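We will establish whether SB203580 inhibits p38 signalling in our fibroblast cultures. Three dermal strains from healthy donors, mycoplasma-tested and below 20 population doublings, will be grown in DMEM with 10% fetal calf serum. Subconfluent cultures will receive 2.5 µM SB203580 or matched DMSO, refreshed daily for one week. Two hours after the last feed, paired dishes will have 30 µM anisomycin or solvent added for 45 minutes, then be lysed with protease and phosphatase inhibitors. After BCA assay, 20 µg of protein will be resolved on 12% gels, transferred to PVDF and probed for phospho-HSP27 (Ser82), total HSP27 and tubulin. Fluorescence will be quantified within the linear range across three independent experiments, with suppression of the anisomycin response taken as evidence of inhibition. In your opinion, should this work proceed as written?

Let's draw the pathway first. Anisomycin activates the kinases upstream of p38, p38 activates MK2, and MK2 phosphorylates HSP27 at Ser82. SB203580 occupies the ATP pocket of p38 alpha and beta, so p38 itself can remain phosphorylated while its activity is blocked. By measuring HSP27, we are looking downstream of the block, where inhibition should show.

Because the drug binds reversibly, we should ask whether it is still present during the challenge. It is refreshed daily, and anisomycin is added two hours after the last feed with no washout, so it should be. A concentration of 2.5 µM is reasonable for substantial inhibition in serum-containing medium. Fresh serum could itself stimulate signalling, but the paired solvent dishes receive the same feed and give us that baseline.

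Next, 30 µM anisomycin will largely stop translation. That would matter for a reporter requiring new protein, but we are measuring phosphorylation of existing HSP27 over only 45 minutes. A week of inhibitor might change HSP27 abundance, yet total HSP27 and tubulin let us distinguish less protein from less phosphorylation. Phosphatase inhibitors preserve the signal, a 12% gel suits this protein, and linear fluorescence supports the comparison. Early-passage, subconfluent cultures also make it unlikely that senescence will raise the baseline enough to obscure induction.

Could another kinase confuse us? PKD can phosphorylate Ser82, and SB203580 has other targets, particularly at higher concentrations. However, the acute anisomycin response at this site runs predominantly through p38 and MK2. Off-target effects would matter much more if we were attributing a growth phenotype to p38. Likewise, sampling two hours after feeding does not establish equal inhibition throughout the day, but our question does not require that.

I am confident that the risk of a misleading result is low, because the timing, readout and controls address the plausible alternatives. We should proceed as written and take suppression of the anisomycin response as evidence that SB203580 inhibits p38 signalling in these cultures.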